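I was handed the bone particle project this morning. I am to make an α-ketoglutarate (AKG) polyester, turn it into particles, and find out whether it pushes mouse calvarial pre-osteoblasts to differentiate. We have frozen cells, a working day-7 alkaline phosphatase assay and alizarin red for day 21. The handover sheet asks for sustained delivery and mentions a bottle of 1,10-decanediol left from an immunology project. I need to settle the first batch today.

My cells will eat these particles and get one diol per AKG, so I must choose for tolerability ahead of slow release. That bottle could reverse the effect I want, because decanediol particles suppress differentiation and worsen macrophage inflammation. Particles from 1,8-octanediol favor differentiation and barely affect macrophages. I'll melt it 1:1 with AKG at 120 °C under vacuum for 36 hours, and keep the particles small. Evidence beyond these two diols is lacking, so I'll require both readouts to beat untreated, diol-only and size-matched PLGA wells.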